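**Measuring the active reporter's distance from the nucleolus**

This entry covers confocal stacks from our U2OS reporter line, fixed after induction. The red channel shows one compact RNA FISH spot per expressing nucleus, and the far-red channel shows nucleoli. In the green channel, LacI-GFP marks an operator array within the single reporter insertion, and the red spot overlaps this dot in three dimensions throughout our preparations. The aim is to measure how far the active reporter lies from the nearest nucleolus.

1. Select complete nuclei with a red spot, because these contain the expressed reporter.
2. Proceed with the existing images. RNA spots misplace genes when transcripts accumulate away from the locus, but here they coincide with a marker bound to the reporter's DNA, so no further hybridization is needed.
3. Segment nucleoli in 3D, because projections hide vertical separation.
4. Measure from the green dot's centre to the nearest nucleolar surface, using calibrated voxel sizes because axial and lateral spacing differ. Report this as the active reporter's distance.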